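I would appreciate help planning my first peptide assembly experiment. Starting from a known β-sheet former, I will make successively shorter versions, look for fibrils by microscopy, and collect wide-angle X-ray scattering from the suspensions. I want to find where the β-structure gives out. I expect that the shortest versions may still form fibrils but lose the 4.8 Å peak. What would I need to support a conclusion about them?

You would need an amide I infrared spectrum of the very preparation you put in the X-ray beam. A shortened sheet former that still makes fibrils most likely still contains sheets. Capped semenogelin I fragments of about 7–9 residues can keep theirs while showing a peak near 6 Å and none apparent at 4.8 Å. For another family, that is good reason to check before trusting the absence.

Begin by swapping any trifluoroacetate for chloride, since it hides part of the amide I region. Assemble each peptide in D₂O, divide the suspension, and run both measurements that day, making sure each beam passes through aggregates. Separate preparations could differ in structure because of their counterion, solvent or age.

Read a strong, narrow band near 1620 cm⁻¹ as β-sheet, even with additional absorption at 1640–1660 cm⁻¹. Allow for less extended sheets at 1630–1635 cm⁻¹.

Draw your length boundary from those spectra, and describe fibrils that have the band but lack the peak as β-sheet fibrils with no detectable 4.8 Å reflection.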